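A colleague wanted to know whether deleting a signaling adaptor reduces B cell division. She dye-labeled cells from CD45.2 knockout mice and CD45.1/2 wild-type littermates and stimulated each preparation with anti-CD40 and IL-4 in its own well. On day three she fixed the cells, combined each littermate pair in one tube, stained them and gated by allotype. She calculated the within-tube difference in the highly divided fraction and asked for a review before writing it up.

Keep the paired analysis, and report the mean knockout-minus-wild-type difference with its confidence interval. Each littermate pair counts as one replicate, so average any duplicate wells first.

Two allotypes on one flow plot can give a reviewer pause. When live populations share a mouse or a well and compete for something scarce, either can alter how much the other divides. The gap may then come largely from the wild-type side, and parallel mixes of two wild-type populations are needed to locate the change.

These cells, however, did all their dividing in separate wells and met only after fixation. The knockout cells had no opportunity to take anything from the controls. Sharing a tube simply gave both populations the same staining and acquisition conditions, which helps the comparison. Extra control mixes would add nothing to this question.

After the ordinary checks on doublet exclusion and allotype gates, she can describe the difference as the effect of the deletion on division under this stimulation.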